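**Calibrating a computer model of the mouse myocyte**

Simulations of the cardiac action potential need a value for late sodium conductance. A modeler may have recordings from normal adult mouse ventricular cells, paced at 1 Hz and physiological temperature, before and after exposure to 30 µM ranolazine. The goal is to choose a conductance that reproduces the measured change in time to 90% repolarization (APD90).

Such recordings arise from all the currents a drug alters together. Ranolazine reduces late sodium current yet lengthens mouse APD90, presumably through targets other than the negligible IKr. Fitting this as pure sodium block would drive the conductance toward zero.

Obtain recordings with the more selective eleclazine at 10 µM, measure its fractional block in voltage clamp, and fit the conductance to the resulting APD90 change. Normal cells shorten with this drug, which argues for a nonzero basal value. These responses are only lightly documented, so confirm them locally with vehicle controls.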